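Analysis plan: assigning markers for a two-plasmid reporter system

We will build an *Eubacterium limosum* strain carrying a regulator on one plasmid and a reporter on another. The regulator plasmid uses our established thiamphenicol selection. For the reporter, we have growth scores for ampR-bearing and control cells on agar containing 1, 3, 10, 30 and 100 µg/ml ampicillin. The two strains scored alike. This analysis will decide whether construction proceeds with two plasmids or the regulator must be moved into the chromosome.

These scores rule out only ampicillin on agar at those doses, so the design decision will wait. In this species, ampR can fail there yet work with carbenicillin or in broth. We will compare both strains on carbenicillin agar at 5, 10, 15, 20, 25 and 35 µg/ml, then titrate both drugs in broth from 0.5 µg/ml. The expected plate window, roughly 15–25 µg/ml, fits between threefold steps and rests on limited evidence. If a dose stops the control and recovers verified fresh transformants, we will proceed with two plasmids.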